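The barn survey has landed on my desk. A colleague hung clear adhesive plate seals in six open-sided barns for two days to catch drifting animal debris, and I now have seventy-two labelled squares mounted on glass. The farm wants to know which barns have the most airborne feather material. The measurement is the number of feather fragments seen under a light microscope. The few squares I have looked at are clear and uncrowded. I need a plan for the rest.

These samples form as birds preen and moult, and bits of down drift until they touch the glue and stay there. What I see on a square therefore reflects how much was floating about, the airflow, and the exposed area and time.

Does the choice of seals worry me? It would if I were extracting DNA to identify the birds. Seal extracts tend to give non-specific PCR bands that resist troubleshooting, and for that job I would start with dry cotton and DNeasy Blood & Tissue. But my measurement is a visual count. Nothing gets lysed or amplified, and the adhesive simply keeps fragments where they landed. I'll use the squares as they are.

I'll hide the barn labels, write down what qualifies as a feather fragment, and scan identical strips on each square at one magnification. Dividing each count by the area scanned and by two days gives a deposition rate. After recounting a random tenth for consistency, I'll report each barn's mean and spread, noting that the ranking describes those two days.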